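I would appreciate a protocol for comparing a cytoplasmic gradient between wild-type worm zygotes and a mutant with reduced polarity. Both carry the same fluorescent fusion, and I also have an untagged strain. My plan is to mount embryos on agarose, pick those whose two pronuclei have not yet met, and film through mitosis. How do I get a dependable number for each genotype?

Change your selection rule first, because it admits embryos still establishing polarity. Coverslip pressure during that period can make a weak mutant inconsistent. Wild type generally tolerates it, so matched handling will not cancel the effect.

1. Have the microscope and pad ready, leaving embryos to polarize in utero. Dissect in M9, mount at once, and note the time of coverslip contact.
2. Stage immediately, before viewing fluorescence. For both genotypes, accept only zygotes whose maternal pronucleus was already moving toward the paternal one, or older ones not past your measurement stage.
3. Reject the rest, including ambiguous cases. Dissect again instead of letting them age on the slide.
4. Image the midplane at nuclear envelope breakdown.
5. Calculate (A − B)/(P − B), where A and P are mean intensities in fixed anterior and posterior windows and B is the untagged background.

Support for this cutoff comes from experience with a single par-1 allele. Plot your ratios against mounting stage. If the youngest accepted mutants are shifted or more scattered, set a later cutoff for both strains and confirm it with fresh embryos.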